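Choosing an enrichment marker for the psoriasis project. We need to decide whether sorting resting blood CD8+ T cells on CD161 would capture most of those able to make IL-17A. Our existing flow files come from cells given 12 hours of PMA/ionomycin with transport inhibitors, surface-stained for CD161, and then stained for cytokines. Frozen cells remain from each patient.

1. Do not decide from these files. Stimulation lowers surface CD161, apparently by internalization, making the sort look less inclusive than it would be.
2. Repeat the stimulation, stain viability, CD3 and CD8, then fix and permeabilize with Foxp3 buffers and block Fc receptors.
3. Add CD161 clone DX12 alongside anti-IL-17A for 30 minutes at 4°C, because it recovers signal in permeabilized cells.
4. Recalculate the CD161+ share of IL-17A producers.
5. Confirm by sorting before stimulation and testing both fractions, since recovery may be incomplete or include newly made protein.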